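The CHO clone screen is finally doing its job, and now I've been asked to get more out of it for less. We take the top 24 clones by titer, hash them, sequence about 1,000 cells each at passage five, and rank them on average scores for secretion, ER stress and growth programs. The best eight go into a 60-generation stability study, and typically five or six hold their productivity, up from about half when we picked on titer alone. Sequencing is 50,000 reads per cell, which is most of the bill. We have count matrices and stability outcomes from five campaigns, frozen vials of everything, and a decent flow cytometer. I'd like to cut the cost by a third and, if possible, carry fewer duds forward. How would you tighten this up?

Cut depth to about 20,000 reads per cell, and use the single-cell data to look for unstable subpopulations, which your averages currently hide. That 60% reduction saves a third overall if sequencing is at least 56% of the bill.

- Test the saving first by thinning your existing counts to 40% and 20%, then checking whether essentially the same eight clones win.
- For each clone, calculate the spread of transgene expression and the fraction of low expressers, adjusting for depth and treating heavy and light chains separately if relevant. A low-producing tail, especially one that cycles faster, could take over within 60 generations.
- See whether one or two such measures improve prediction, holding out one campaign at a time. With only about 40 outcomes and a dozen or so failures, anything elaborate will overfit.
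- Thaw early vials of known stable and unstable clones, let them recover, and stain for intracellular product by flow. If a dim tail predicts failure, use flow to trim 24 candidates to 12 to 16 before sequencing.

If heterogeneity adds nothing, bulk 3' RNA-seq should supply your average scores much more cheaply. Either way, repeat the flow stain around generation 20 to drop drifting clones early, and run one campaign alongside the current ranking before switching.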